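Can identical treatment be unfair? RNA-making enzymes are often ranked in a mildly alkaline buffer devised for the laboratory favourite, T7 polymerase. Some newcomers peak sharply in mild acid, so their output is understated. Any ranking made at a single setting partly measures how well that setting suits each candidate.

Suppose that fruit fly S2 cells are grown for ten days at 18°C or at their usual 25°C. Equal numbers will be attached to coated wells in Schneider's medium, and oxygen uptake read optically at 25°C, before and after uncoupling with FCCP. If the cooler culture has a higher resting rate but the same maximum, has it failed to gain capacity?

Two populations with separate pasts meet one customary condition, which could obscure the strengths of the less accustomed one.

| Enzyme screen | Fly experiment |
|---|---|
| T7 polymerase | Cells grown at 25°C |
| Acid-loving newcomer | Cells grown at 18°C |
| Alkaline buffer | Assay at 25°C |
| Useful enzyme rejected | Capacity gain possibly missed |

The table matches logic, not mechanism, and gives grounds only for suspicion in flies. In cool-adapted mouse adipocytes, however, a warm assay is known to preserve the basal increase while sometimes erasing a lead in maximum that is plain at 31°C.

So report the resting difference, and leave capacity and reserve open. Measure both fly cultures at 18°C and at 25°C, titrating FCCP in all four conditions. Masking should show as an advantage in maximum at 18°C that narrows at 25°C.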